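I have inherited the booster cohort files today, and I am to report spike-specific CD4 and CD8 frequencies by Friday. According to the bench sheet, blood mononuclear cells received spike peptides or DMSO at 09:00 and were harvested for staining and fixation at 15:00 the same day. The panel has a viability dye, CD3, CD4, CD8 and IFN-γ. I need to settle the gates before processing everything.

Can I take IFN-γ as a sign of peptide recognition? In day-long cultures I would hesitate, because IFN-γ from real responders recruits MAIT, γδ and NK cells, and DMSO subtraction misses their contribution. I would then have to remove those lineages first. But these cells were stimulated for six hours, and that early the peptide-induced signal comes from conventional T cells. The existing panel will do. I will gate live CD3+ singlets, split CD4 from CD8, measure the IFN-γ+ percentages and subtract each donor's DMSO background.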